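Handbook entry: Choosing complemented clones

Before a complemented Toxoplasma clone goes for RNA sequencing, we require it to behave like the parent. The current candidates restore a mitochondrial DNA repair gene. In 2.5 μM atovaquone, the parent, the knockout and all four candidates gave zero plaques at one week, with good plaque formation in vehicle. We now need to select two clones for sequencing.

1. Postpone selection, because matching zeros cannot demonstrate rescue. The knockout may be alive but growing slowly.
2. Replate every line, allow 4–5 hours for invasion, then apply atovaquone continuously. Washout would test recovery instead.
3. Fix vehicle plates separately at days 5–7, while countable, and search treated spares for healthy vacuoles, which reveal survivors.
4. Fix treated plates together near day 12. Adjust using the spares, since only one lineage supports that day.
5. Compare 100 × treated plaques / vehicle plaques. If knockout and parent differ, choose the clones nearest the parent. Lingering mitochondrial DNA damage may leave rescue partial.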